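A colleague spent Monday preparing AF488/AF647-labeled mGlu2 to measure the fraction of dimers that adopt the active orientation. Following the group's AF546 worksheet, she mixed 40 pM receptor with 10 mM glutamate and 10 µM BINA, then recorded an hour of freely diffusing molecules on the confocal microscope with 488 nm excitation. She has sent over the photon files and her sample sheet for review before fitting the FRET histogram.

I recommend repeating this sample at 1 µM BINA before fitting. The worksheet's dose suits green light, whereas at 488 nm BINA raises the fluorescent background. That can bury weak bursts, which no later correction retrieves. Keep glutamate at 10 mM, where the reduced dose is expected to reorient the receptor fully and let bursts stand out. Support for this rests on one setup, so she should inspect receptor-free blanks with and without BINA and verify matching active fractions at both doses using the AF546 reorientation sensor.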